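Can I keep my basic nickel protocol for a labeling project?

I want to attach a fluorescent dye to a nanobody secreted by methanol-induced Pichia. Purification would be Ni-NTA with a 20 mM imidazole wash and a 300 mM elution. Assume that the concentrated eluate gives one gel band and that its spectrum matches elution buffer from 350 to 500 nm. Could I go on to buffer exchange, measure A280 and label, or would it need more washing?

You could go straight on. Extra washing is called for when a Pichia nanobody comes off the nickel resin with a yellow pigment, which can happen even when the gel looks excellent. That pigment shows itself as broad absorbance centered near 400 nm. The cure in that case is 20 column volumes of 1% LDAO detergent while the protein is bound, and then 30 column volumes of detergent-free buffer.

You specify, though, that the concentrated eluate is indistinguishable from its blank across 350–500 nm. That is exactly where the pigment absorbs, and because the sample is concentrated, dilution is not hiding it. There is no detectable pigment to take out. A detergent step would only add work and leave you wondering how much had carried over into the labeling reaction.

Keep your imidazole wash and elution as they are. Exchange the protein into the buffer recommended for your dye, read A280 against that buffer, calculate the concentration from the nanobody's extinction coefficient, and set up the labeling.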